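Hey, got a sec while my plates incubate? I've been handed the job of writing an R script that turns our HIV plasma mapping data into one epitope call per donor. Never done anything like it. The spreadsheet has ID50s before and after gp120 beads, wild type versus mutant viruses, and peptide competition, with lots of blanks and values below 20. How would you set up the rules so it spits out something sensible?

I'd score each assay separately, then combine the scores, allowing "mixed" and "unresolved" as calls. Reshape to one row per donor, visit, virus and condition, each paired with its own control. Import everything as text so "<20" survives, then make a numeric column and a below-limit flag. Blanks stay NA, meaning untested.

Calculate fold drop as control ID50 over treated ID50, using mock beads, the parent virus or control peptide. Start with threefold as positive, and only score pairs whose control is at least 60. For treated values below 20, use 20 and record the drop as a minimum. Each comparison then becomes positive, negative or uninformative.

Call an epitope when its test is positive on at least two viruses, and call it tentative with one. Typically, N160 or K169 mutants indicate V2 apex, single or double N332 glycan knockouts indicate V3 glycan, loop D mutants indicate the CD4 binding site, and MPER peptide competition indicates MPER. Treat the beads as supporting evidence, because depletion only shows gp120 reactivity, and failure to deplete doesn't prove a quaternary epitope. In particular, N332 responses can resist gp120 beads, so don't let weak depletion veto consistent knockout results. How often this happens is uncertain, so tabulate bead results against N332 calls in your own donors. Two supported epitopes give "mixed," none gives "unresolved," and no scorable tests gives "insufficient data."

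dplyr's case_when handles this nicely. Keep the thresholds at the top and print the evidence beside each call. Check ten donors by hand, then rerun at twofold and fourfold to see which calls are fragile.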